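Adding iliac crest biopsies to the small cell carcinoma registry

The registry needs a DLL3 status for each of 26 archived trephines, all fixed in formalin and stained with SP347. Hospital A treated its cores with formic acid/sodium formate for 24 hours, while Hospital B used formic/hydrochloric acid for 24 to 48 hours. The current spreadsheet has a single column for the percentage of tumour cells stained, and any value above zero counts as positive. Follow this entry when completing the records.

1. Add columns for reagent and hours, because the two processes are not equivalent. Hospital B's mixture, at about pH 0.1, can weaken real staining and generate membranous staining in negative cells. Buffered formic acid, at about pH 2.2, appears to preserve signal over similar times.
2. Reread every slide, entering cytoplasmic and membranous percentages separately. A single figure hides whether the granular cytoplasmic pattern of genuine expression is present.
3. Code Hospital B's membrane-only cores as "indeterminate, possible decalcification artefact", and omit them from both positive and negative totals. An above-zero rule would admit false positives, while a negative code would overlook erased expression.
4. Enter cores with convincing cytoplasmic granules as positive, noting that strong acid may have lowered their scores. Flag blank Hospital B cores for possible signal loss.
5. Settle uncertain cases on undecalcified or validated, gently decalcified tumour, preferably from the same site, since recuts retain the damage.
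6. Check both hospitals' processes with replicate negative, low and higher expressers against formalin-only counterparts, because the evidence comes from very few cell lines. Negatives must stay blank, low expressers must remain visible, and pattern and scores must hold within normal variation.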